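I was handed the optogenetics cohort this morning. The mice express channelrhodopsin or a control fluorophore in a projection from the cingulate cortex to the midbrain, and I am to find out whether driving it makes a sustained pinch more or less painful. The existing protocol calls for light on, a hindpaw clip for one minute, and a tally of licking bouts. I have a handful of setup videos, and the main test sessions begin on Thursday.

What would a lower tally tell me? It might mean relief. It might also mean that the mouse was shaking its paw too hard to lick it, in which case I would report the projection's function backward. I need to time shaking and see what happens once the clip is gone.

1. I will film three periods: a baseline with light but no pinch, about 60 seconds of clip, and a fixed stretch after removal. I will start with five minutes for that stretch and make sure pilot controls calm down well inside it.
2. Within each period, I will mark where every shaking episode and paw-licking episode begins and ends, then extract seconds and bouts. Single licks are too quick to count.
3. Before Thursday, I will write down my main outcomes as shaking time during the clip, licking during the clip, and licking after removal.
4. If anyone wants one clip score, I will give (shaking seconds + licking seconds) / observed seconds, with overlapping time entered once. It has not been validated and could conceal a switch, so both parts go beside it.
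5. I will read the outcomes as a set. Increased shaking followed by drawn-out licking means a heightened response, even if the original tally drops. I will conclude that pain fell only if responding drops, no other pain behavior takes its place, and movement is sound.
6. I will check the baseline for behavior caused by light alone. I will also log jumps and escape attempts and run an open field, since stimulation might make the mice generally hypervigilant.
7. The idea that shaking competes with licking is plausible but unproven, and it may not carry over to this circuit. A per-mouse scatterplot of the two, plus bout timelines, will show whether my data fit it.
8. Finally, I will confirm the direction with mustard oil. Unchanged heat latencies or formalin licking would not exclude an effect, and formalin responses may already be at ceiling.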